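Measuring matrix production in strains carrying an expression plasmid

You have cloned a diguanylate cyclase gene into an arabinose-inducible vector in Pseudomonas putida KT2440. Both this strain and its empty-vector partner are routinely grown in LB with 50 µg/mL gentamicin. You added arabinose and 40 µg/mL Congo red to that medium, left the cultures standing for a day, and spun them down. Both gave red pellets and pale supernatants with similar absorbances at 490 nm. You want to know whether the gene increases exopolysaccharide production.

Likely cause: Gentamicin can precipitate Congo red, probably because the positively charged antibiotic pairs with the negatively charged dye. The precipitate sediments with the cells and is counted as bound dye, so these readings cannot tell you whether the strains differ. A blank containing gentamicin will not reliably rescue them, since less soluble dye remains and cells may alter how much precipitates.

Remedy: Repeat the assay with no gentamicin in any tube that contains dye.

1. Grow overnights under selection, pellet them, and resuspend in antibiotic-free LB.
2. Inoculate both strains at OD600 0.05 into LB containing only arabinose and 40 µg/mL Congo red.
3. Prepare uninoculated dye medium and an induced, dye-free culture of each strain, all without gentamicin.
4. Incubate the whole set together without shaking.
5. Disrupt pellicles, centrifuge at 14,000 × g for five minutes, and read supernatants at 490 nm against plain LB.
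6. Calculate percent bound as 100 × [1 − (S − B)/C]. S is the sample reading, B is the matching dye-free culture reading, and C is the uninoculated dye medium reading. Normalize to biomass if growth differs.

Verification: Incubate and spin cell-free dye medium with and without each additive. A red pellet or a drop in absorbance signals interference, and your final medium should show neither. Also plate dispersed endpoint cultures with and without gentamicin. The selective count divided by the nonselective count estimates plasmid retention. Substantial or unequal loss could mask the gene's effect, and calls for a shorter incubation, an integrated construct, or an antibiotic that passes the cell-free test.

Limits: The evidence is a qualitative observation in liquid LB. The error could be large, but it has not been quantified, and the observation does not establish what happens in agar.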